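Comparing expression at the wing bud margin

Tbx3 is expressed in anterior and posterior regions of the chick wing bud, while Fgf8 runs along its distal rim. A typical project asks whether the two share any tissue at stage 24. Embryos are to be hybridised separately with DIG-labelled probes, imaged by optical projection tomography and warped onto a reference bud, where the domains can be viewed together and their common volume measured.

Use fluorescent tyramide for Fgf8, and judge shared expression on sections. The familiar alternative, dark NBT/BCIP, is known at stage 22 to place mapped Fgf8 in mesenchyme, outside the ridge that actually expresses it. The resulting overlap looks like coexpression. Masking of ridge landmarks by the stain is one suspected cause.

Prepare the embryos in fixative free of glutaraldehyde to reduce autofluorescence. After hybridisation and washing, incubate with peroxidase-linked anti-DIG antibody. Develop with an Alexa Fluor 568 tyramide kit according to its instructions, enlarging the volumes to suit whole embryos. Moderate NBT/BCIP remains adequate for locating the broad Tbx3 domains. Scan and warp both sets.

At stage 24, tyramide maps hold Fgf8 closer to the ridge and show markedly less overlap with Tbx3, although stage itself may explain part of the benefit. Any remaining common volume needs checking, because warping cannot dependably resolve adjoining layers. Hybridise stage-matched sections through both ends of the ridge, and accept coexpression only where both probes label the same stretch of the same layer.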